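When an N-type channel blocker increases calcium in a dendrite, it is tempting to decide that those channels admit none. They do admit it, but they also activate potassium channels that shorten the voltage spike. Blocking them prolongs entry elsewhere. In general, a drug's effect includes every process it disturbs.

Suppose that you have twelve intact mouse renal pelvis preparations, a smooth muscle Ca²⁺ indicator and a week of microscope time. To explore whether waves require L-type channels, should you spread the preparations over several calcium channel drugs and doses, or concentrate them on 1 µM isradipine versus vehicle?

The concentrated design reads one drug as one channel, although other channels shape the outcome.

| Role | Dendrite | Pelvis |
|---|---|---|
| Intended target | N-type | L-type |
| Also affected | Potassium channels, through coupling | T-type, possibly by direct block |
| Error | Target's role hidden | Target's role possibly inflated |

Direct cross-reaction makes comparing drugs and concentrations useful, so spread the preparations. At 1 µM, isradipine abolishes detectable waves while nicardipine spares frequency and propagation. Abolition may involve T-type block, and resistance may reflect the less sensitive L-type channel Cav1.3.

Pilot three preparations each with isradipine, nicardipine, T-type-selective TTA-A2 and vehicle, stepping tenfold from 1 nM to 10 µM. Suppression by TTA-A2 supports a T-type contribution, while submicromolar suppression by both dihydropyridines supports L-type dependence.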